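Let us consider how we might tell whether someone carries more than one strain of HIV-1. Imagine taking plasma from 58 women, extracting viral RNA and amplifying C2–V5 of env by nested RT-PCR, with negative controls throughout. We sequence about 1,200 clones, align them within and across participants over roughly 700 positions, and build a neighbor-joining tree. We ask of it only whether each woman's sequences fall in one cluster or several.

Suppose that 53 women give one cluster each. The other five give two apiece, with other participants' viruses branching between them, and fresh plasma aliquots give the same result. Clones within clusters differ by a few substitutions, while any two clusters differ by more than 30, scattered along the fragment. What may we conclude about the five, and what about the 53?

I first ask what neighbor joining relies on. It suits sequences that descend by branching, with distances reflecting shared ancestry, whereas HIV recombines, both in people and during PCR. Could that create these splits? Recombination can scramble deep branching and produce intermediates, but shuffling clones that differ at a few sites cannot create groups separated by more than 30 scattered substitutions. Polymerase errors are also far too few. Since I need only cluster membership, that wide gap makes the method adequate.

Could one infection have diversified this far? Thirty differences in 700 positions is about 4%, which env can reach during a long infection, so distance alone would not persuade me. However, descendants of one founder should still group together relative to other people's viruses. Here, other participants' viruses branch between two tight clusters, which would require extensive convergence or an unusual transmission history. Contamination could mimic that pattern, but the fresh aliquots reproduce it, and no cluster matches another woman's virus.

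Then I consider what the sampling can miss. About 1,200 clones across 58 women is roughly 20 each. If those represent independent templates, I would miss a strain making up 10% of the virus about 12% of the time, and one at 5% about 36% of the time. Low template input or primer mismatches would reduce sensitivity further. This limits the negative findings without weakening the positive ones.

I conclude that the five women each carry at least two distinct HIV-1 env lineages, which is good evidence of dual infection, although it does not tell me whether they were acquired together or successively. The other 53 show one detectable strain in this region at this sampling. A rare or past second strain, or one distinguishable only elsewhere in the genome, remains possible, so five of 58, about 9%, is a minimum for this group.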